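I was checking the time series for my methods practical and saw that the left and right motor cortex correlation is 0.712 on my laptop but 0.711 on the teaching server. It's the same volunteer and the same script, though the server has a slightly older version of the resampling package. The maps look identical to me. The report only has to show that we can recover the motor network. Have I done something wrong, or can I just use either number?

You haven't done anything wrong, and either number is fine. A difference of 0.001 is what you'd expect from slightly different software versions, which can interpolate or round voxel values a little differently. It is far smaller than the change you'd see by scanning the same volunteer again.

Report it as r = 0.71, which is true on both machines. Take your figures and numbers from one of them, and give that machine's software versions in the methods. There's no need to rerun anything, as the strong left-right correlation and your motor map show what the practical asks for.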